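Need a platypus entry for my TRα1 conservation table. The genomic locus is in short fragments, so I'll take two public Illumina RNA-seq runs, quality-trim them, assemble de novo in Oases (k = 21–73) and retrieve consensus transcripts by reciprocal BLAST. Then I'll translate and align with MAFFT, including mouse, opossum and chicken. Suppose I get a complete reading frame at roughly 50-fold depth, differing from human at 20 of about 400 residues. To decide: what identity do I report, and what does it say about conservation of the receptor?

Your identity figure counts mismatches in an assembled consensus, so ask whether a platypus protein identical to the human one could come out with 20 differences. Sequencing errors would not plausibly do that. Trimmed Illumina reads have error rates below roughly 1% per base, and at 50-fold depth those errors are outvoted. It would take four false residues to move the identity by even one percentage point. Just check that the differences do not sit in a thinly covered end.

A misjoin or the wrong transcript could contribute more, with TRβ the obvious candidate. However, the paralogues differ enough in nucleotide sequence for the longer k-mers to separate them, and reciprocal BLAST should identify a TRβ transcript. A chimera would show up as a block of mismatches against mouse, opossum and chicken alike, whereas real substitutions should favour variable positions and often be shared with another species. With a complete frame and a continuous alignment through the TRα1 C-terminus, this explanation is unlikely.

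Report about 95% amino acid identity to human TRα1 (roughly 380 of 400), giving the exact aligned length and noting that the sequence was inferred from a de novo RNA-seq assembly. That indicates strong conservation since monotremes separated from our lineage, roughly 160 to 190 million years ago, consistent with purifying selection on the receptor. Note where the 20 differences fall, since near-identical DNA-binding and ligand-binding domains would further support conserved function.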